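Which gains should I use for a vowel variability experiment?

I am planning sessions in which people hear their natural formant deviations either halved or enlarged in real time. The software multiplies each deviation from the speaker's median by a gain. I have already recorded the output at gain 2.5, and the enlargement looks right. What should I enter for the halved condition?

Most people would enter 0.5, trusting the formula and the successful enlargement. That will probably reduce deviation too little. Errors in formant estimation and filtering are minor beside a magnified deviation, but can dominate a shrunken one. Be prepared for roughly half to remain even at zero.

Pilot gain 0 first, recording the microphone and the headphone feed. Logged targets only tell you what was requested, so extract formants from both signals with an independent offline tracker. Average the same mid-vowel stretch in each, and convert F1 and F2 using c = 1200 × log2(F / offline baseline median), separately by speaker and vowel. With trial distance D = sqrt(c1² + c2²), the delivered ratio is mean headphone D over mean microphone D.

Increase the gain only if that ratio is clearly under 0.5, then measure again, since little is known about intermediate settings or differences between systems. Include gain 1 as a check, report everyone's ratio, and decide in advance to exclude attenuation sessions with ratios of 1 or more.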